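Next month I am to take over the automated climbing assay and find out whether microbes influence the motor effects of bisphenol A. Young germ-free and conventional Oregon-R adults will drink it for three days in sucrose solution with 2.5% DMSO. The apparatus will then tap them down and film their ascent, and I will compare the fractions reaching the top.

A quick run could blame bisphenol A for solvent deaths and leave me filming a selected set of survivors. On this diet, 2.5% DMSO by itself kills some young germ-free Oregon-R adults, whereas conventional ones cope. I will therefore plan on 0.25% for both, diluting stocks 400-fold. First, each group gets three vials apiece at 0%, 0.25% and 2.5% for three days. Provided solvent-free survival is good, I will adopt one level that both tolerate and score climbing against each group's own vehicle control.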